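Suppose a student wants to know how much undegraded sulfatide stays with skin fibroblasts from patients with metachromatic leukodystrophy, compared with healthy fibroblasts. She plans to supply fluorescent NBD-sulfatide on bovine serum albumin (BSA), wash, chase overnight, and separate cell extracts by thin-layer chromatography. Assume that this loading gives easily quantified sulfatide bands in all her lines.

**When does extracting only the cells mislead?**

It misleads when turnover is measured from breakdown products. In human fibroblasts, these give much stronger signals in the chase medium, so a cell extract misses much of the evidence.

**Does that affect her measurement?**

No. She wants the intact sulfatide that the cells retain, and the extract contains it wherever the products go.

**Should she change anything?**

Her bands are already bright enough to quantify, so she needs no stronger carrier. She should load with BSA and analyze the cell extracts as planned.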